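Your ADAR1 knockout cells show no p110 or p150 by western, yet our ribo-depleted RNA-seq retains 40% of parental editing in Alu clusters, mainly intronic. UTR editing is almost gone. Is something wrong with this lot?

The lot is most likely fine. Your pattern fits ADAR2 (ADARB1), which is nuclear and can sustain substantial Alu editing across many pre-mRNAs without ADAR1. Ribo-depleted libraries capture plenty of these introns, while UTR editing depends largely on ADAR1. Contaminating parental cells would restore UTR editing too.

ADAR2's contribution varies and may be small in some lines, so confirm it in yours. Check ADARB1 expression in your reads, then knock it down for about 72 hours and sequence amplicons from five to ten residual clusters, with no-RT controls. If editing persists despite good knockdown, check for SNPs and mismapping. To exclude residual p150, repeat the western after 24 hours of interferon beta.

For analysis, compare editing levels at equally covered sites, treating introns and UTRs separately, since cluster counts can exaggerate weak editing. Use this line to measure ADAR1 dependence. If you need an editing-free background, use an ADAR1/ADAR2 double knockout.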